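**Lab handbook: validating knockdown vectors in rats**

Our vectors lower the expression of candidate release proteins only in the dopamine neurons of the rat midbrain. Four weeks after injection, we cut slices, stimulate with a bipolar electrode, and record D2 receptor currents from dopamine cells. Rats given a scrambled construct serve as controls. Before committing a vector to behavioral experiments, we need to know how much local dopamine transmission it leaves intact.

Compare the groups while norepinephrine axons are suppressed. The electrode recruits these axons too, and their D2 current escapes knockdown, making good vectors look weak.

1. Record baselines, because this input's size needs checking in rats. In mice, it can supply half of a small residual.
2. Give both groups the α2 agonist UK14,304 (1 µM, eight minutes) to inhibit those axons.
3. Reverse with the antagonist idazoxan (1 µM) to exclude rundown.
4. Score each vector as 100 × mean knockdown amplitude / mean scrambled amplitude, both measured in UK14,304, so that the spared input is discounted.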